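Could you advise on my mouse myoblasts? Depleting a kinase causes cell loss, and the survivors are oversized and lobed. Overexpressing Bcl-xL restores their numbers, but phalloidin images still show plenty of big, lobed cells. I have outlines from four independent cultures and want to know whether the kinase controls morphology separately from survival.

Most people would compare the rescued cultures with untreated ones, but that assumes the inhibitor leaves morphology alone. DIAP1 can itself enlarge fly intestinal stem cells, whose outlines grow more convoluted with size in any genotype. Whether Bcl-xL does this in myoblasts needs checking, so grow Bcl-xL-only cultures alongside. Count only enlargement beyond theirs as evidence of independence from apoptosis. A tie settles nothing. Then plot form factor (4π × area/perimeter²) against area. If they are related, compare your rescued cells with Bcl-xL-only and depletion-only cells of similar area, treating cultures as replicates.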